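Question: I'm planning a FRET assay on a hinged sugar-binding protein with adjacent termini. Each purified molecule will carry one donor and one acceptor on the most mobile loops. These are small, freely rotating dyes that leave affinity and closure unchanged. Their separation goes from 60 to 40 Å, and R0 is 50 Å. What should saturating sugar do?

Best answer: Incomplete labelling would dilute the response, but every molecule of yours has both partners.

Choosing sites by displacement can mislead when labels are bulky enough to obstruct the motion, or held at particular angles. With whole fluorescent proteins, dye sites can disappoint, while circular permutants on adjacent termini can work well, probably through reorientation.

Your dyes preserve closure and rotate freely, so orientation averages out and distance governs transfer. Keep the loop sites and use E = 1/[1 + (r/R0)^6]. Expect efficiency to rise from about 0.25 when open to about 0.79 when closed. Titrate the sugar as usual, reading the rise in acceptor emission relative to donor emission.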